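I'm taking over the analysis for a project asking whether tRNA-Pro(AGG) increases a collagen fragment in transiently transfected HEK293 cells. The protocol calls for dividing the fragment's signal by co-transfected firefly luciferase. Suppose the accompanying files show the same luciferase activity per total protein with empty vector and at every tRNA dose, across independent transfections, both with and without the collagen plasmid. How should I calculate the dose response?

Before I divide by anything, I want to know whether the treatment moves it. A tRNA can do that: tRNA-Thr(UGU) lifts codon-optimized GFP in transient HEK293 transfections, although the matching codon is all but missing from the reporter. With a control that climbs, a target's increase comes out too small.

Those files would answer my concern directly. Luciferase per total protein is level across the doses I'll be comparing, so the tRNA isn't shifting it. It is also level with and without collagen, so the target isn't shifting it either. And the agreement holds over independent transfections. I would be relying on this reporter's measured behavior under our own conditions, which is the evidence a normalizer needs.

That lets me take advantage of its correction for plasmid delivery. For each sample, I'll divide the collagen signal by luciferase activity from an equivalent amount of lysate. I'll then divide by the corresponding empty-vector ratio and average the repeats at each dose. I'm following the protocol as written.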